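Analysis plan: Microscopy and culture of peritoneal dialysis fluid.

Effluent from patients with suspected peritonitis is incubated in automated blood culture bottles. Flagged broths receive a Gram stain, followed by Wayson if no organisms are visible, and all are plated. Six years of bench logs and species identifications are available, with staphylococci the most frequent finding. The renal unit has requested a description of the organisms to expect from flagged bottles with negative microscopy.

A quick estimate drawn from all effluent isolates would put staphylococci first and could seriously understate yeasts. A scarce group can dominate smear-negative growth if it evades both stains much more often. In adult blood bottles, yeasts, especially Candida albicans, can account for about half of such growth. That fraction cannot be assumed for effluent, so we will measure misses directly.

1. We will retrieve unamended readings for patient samples, because rereading a Gram slide after Wayson can erase an initial miss.
2. We will group isolates as coagulase-negative staphylococci, other Gram-positive cocci, Gram-negative bacteria, C. albicans, other yeasts and remaining organisms.
3. Within each group, we will count detections by Gram (G), by Wayson only (W), and by subculture only (M).
4. Our central comparison will be M/(G+W+M) across groups. We will also report W/(W+M) to show which groups benefit from the second smear.
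5. The renal unit will receive each group's percentage of all subculture-only isolates, with confidence intervals. If counts are too sparse to rank, we will say so and extend the period.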